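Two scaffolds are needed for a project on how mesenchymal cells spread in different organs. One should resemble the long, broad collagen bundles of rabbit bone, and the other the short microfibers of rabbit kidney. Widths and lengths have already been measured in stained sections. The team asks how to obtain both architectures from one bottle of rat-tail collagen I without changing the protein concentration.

With protein fixed, the difference must come from assembly conditions. Unmodified collagen gives the finest fibers, and chilling to 4 °C coarsens them only partway. Filling the solution with polyethylene glycol (PEG) drives stronger bundling.

A mole of PEG coils with hydrodynamic radius R nm occupies Avogadro's number times the volume of one sphere, or 2.52R³ liters. That mole weighs M grams, so nominally filling 100% of the volume takes M/(2.52R³) mg/mL.

Holding that occupancy leaves chain size as the control. Longer chains weaken bundling, perhaps because viscosity impedes assembly. It follows that the bone scaffold needs 8 kDa PEG, while the kidney scaffold needs a much larger chain, 1000 kDa. A radius of 2.5 nm puts the former near 200 mg/mL. Calculate the latter from its own radius, and bracket both estimates.

Prepare each in PBS at double concentration, add an equal volume of neutralized 2.25 mg/mL collagen, and allow an hour at 37 °C before two PBS washes. This size ranking is empirical and narrowly tested, so image both gels against their tissues. Measure stiffness too, since it also affects spreading.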